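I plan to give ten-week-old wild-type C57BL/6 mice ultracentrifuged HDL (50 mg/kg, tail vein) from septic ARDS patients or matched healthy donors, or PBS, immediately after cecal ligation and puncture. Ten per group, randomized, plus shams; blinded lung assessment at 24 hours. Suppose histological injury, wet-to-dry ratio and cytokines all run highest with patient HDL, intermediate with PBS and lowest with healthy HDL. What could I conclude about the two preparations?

What would these lungs be reporting? Histology reflects cellular infiltration and tissue damage, wet-to-dry ratio reflects water accumulation, and cytokines reflect inflammatory signalling. If the injected HDL did nothing, all three operated groups should look alike. If patient HDL had merely lost its protective activity, it should resemble PBS. Instead, the preparations fall on opposite sides of PBS.

I wonder first about the mice's own HDL, which is abundant and will exchange components with the human particles. But 50 mg/kg is about 1.25 mg per mouse, roughly comparable to its circulating HDL protein pool, so this is a substantial dose. Randomized mice also start with the same background. Their HDL could buffer the effects and alter their size, but it would have to respond differently to the two preparations to produce this ordering, and that would itself reflect a difference between them. Masking would be a greater concern with a null result.

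Could something else in the patient preparation supply the signal? Ultracentrifugation removes most free cytokines, and residual traces should be small beside those generated by cecal puncture. They couldn't simply register as lung water or tissue damage, either. HDL-bound endotoxin could persist, but it is largely neutralised, and the likely amount is small beside the continuing leak from the bowel. I consider it an unlikely main explanation, though I can't assign the activity to a particular component.

Provided the differences from PBS are supported, I'd conclude that the healthy preparation protects against septic lung injury in this model, while the patient preparation worsens it. Patient HDL has thus acquired harmful activity beyond losing its benefit, and endogenous mouse HDL doesn't undermine that comparison. The conclusion applies to these preparations at this dose and at 24 hours, leaving open which protein, lipid or bound cargo is responsible and how much it contributes to human ARDS.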